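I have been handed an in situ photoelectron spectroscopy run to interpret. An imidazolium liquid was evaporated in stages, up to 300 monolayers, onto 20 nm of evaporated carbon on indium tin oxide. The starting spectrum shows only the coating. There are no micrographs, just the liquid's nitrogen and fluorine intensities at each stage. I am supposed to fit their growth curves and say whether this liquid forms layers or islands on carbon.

I must first establish which doses leave the coating intact. The liquid can lift or displace it, perhaps by 100–200 monolayers, so my starting spectrum cannot show that later islands grew on carbon. Absent indium would not reassure me either, since liquid can mask it. That range is only a rough guide, so I will dose companion pieces at 25, 50, 100, 150, and 200 monolayers and search between droplets by SEM at 20,000–100,000× for oxide grains and retracted carbon. I will fit only the stages below the first damage.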